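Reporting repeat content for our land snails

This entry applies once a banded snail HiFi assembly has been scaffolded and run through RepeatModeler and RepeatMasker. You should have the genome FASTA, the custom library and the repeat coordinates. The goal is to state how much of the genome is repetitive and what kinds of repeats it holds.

1. Hardmask interspersed repeats in a copy, to avoid recounting them.
2. Search that copy with Tandem Repeats Finder (`2 7 7 80 10 50 500 -d -h -l 10`), because the earlier programs can overlook long satellites. These may cover a quarter of an assembly or very little, so measure each genome.
3. Merge these hits with RepeatMasker's, since intervals overlap. Report the union's share of the assembly, and softmask the original with it.
4. Give class percentages as ranges using a second pipeline, such as HiTE, because labels can differ even where interspersed totals match.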